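Hydroxyurea is meant to pause stem-cell division in young liver flukes, so that stem-cell genes reveal themselves by rebounding after washout. After long, strong treatment, the worms resume growing but dividing cells remain scarce, possibly because they have died. Genuine genes can then be rejected.

Any preparation may disable the function being measured while a broader sign of health looks fine.

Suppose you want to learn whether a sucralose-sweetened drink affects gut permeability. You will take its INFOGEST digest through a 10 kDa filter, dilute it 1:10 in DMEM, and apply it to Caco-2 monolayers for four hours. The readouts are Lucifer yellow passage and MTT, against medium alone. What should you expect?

MTT, like worm growth, can reassure while the relevant function fails. This filtrate can sharply lower transepithelial resistance (TEER) in viable cells, so you may see extra dye passage and blame the sweetener for damage from digestive fluids. Experience varies between laboratories, so check it as follows.

1. Digest water and unsweetened drink alongside the sample.
2. Filter all three at 3 kDa, which generally preserves the barrier at 1:10.
3. Record TEER before and after exposure, including medium-only wells.
4. Require the water digest's viability and after-to-before TEER ratio to reach 80% of those wells. Otherwise dilute everything further.
5. Only then compare the two drinks.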